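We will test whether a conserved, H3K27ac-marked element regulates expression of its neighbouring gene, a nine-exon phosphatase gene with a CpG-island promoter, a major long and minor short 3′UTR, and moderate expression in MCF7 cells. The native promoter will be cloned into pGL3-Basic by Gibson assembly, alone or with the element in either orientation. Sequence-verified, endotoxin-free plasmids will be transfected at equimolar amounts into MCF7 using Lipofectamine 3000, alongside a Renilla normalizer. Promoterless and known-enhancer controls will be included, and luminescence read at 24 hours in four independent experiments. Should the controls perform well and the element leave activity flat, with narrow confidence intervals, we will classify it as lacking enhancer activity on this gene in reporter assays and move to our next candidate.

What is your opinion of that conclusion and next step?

A flat result would tell me that the element does not change luciferase output from this construct, so I want to work out which parts of the real gene the construct represents. Promoter compatibility is covered by using the native promoter, and MCF7 cells express the gene. A CpG-island promoter might already run near its ceiling, but moderate expression gives me little reason to assume so. Plasmids lack normal chromatin and genomic distance, although restricting the claim to reporter assays acknowledges that. The element could also influence Renilla, but that should be visible in the raw readings.

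The other end of the transcript concerns me more. The gene makes a major long and a minor short 3′UTR, which suggests a weak proximal polyadenylation site that is usually bypassed. In pGL3, that arrangement is replaced by the efficient SV40 late signal. Because every construct shares this signal, it is tempting to consider it irrelevant. However, enhancers can influence the processing factors recruited with polymerase, and hence cleavage at weak sites. If this element works that way, a signal that already processes nearly every transcript leaves nothing to improve.

Luminescence could then stay flat while the element, in its own locus, increases the short isoform and potentially changes protein output. A conventional enhancer control would still perform well by raising transcription, and narrow confidence intervals would not expose the gap. Two UTRs do not establish this mechanism, but they make it worth testing before discarding a conserved, acetylated element.

I would make one addition before moving on: compare the promoter with and without the element in constructs where the gene's proximal polyadenylation site, with its flanking sequences, replaces the SV40 signal. A rise confined to those constructs would point to regulation of 3′ end processing. If both versions stay flat, I would accept the reporter classification and proceed. I am confident the present design risks missing such activity, though unsure whether this particular element has it.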